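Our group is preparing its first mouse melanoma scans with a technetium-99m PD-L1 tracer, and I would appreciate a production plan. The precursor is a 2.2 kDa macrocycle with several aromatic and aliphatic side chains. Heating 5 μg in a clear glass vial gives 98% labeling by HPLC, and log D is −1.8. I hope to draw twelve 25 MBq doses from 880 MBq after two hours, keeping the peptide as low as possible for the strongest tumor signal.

Your main risk is that most of the tracer stays in the vial. Untreated glass can retain over 80% of a few micrograms of such a peptide. A negative log D does not exclude sticky regions, HPLC describes only dissolved material, and generic binding capacities can understate the loss twofold or more. For now, count on no more than five doses.

1. Move the reaction into silanized glass, keeping an untreated vial as a control.

2. Label 5, 15 and 30 μg with your intended volume and heating. Withdraw each solution, then assay it and the emptied vial. Recovery is decay-corrected withdrawn activity divided by starting activity. If your present vial already gives high recovery, keep it.

3. Calculate molar activity in GBq/μmol as MBq divided by nmol, where nmol = 1000 × μg / molecular weight. For you, 15 μg is 6.8 nmol, giving about 130 GBq/μmol, a sensible starting point. On days with fewer mice, use part of a full batch, because cutting the peptide encourages adsorption.

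4. Compare biodistribution at high, intermediate and low molar activity before purifying away unlabeled peptide, and record the mass each mouse receives. Uptake can peak in the middle and fall by roughly half at either extreme. A little carrier probably fills sites outside the tumor, whereas too much competes inside it.

5. Pick a mass that recovers reproducibly within the useful range, and confirm it at full scale. Usable activity is starting activity × recovery × radiochemical purity × decay factor. Here that is 880 × recovery × 0.98 × 0.79, so your 300 MBq requires about 45% recovery, plus a margin for syringe residue.

The evidence for the size of the loss is thin, and silanization with carrier may not eliminate it. The best molar activity also depends on tracer and model, so let your own measurements set the final recipe.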